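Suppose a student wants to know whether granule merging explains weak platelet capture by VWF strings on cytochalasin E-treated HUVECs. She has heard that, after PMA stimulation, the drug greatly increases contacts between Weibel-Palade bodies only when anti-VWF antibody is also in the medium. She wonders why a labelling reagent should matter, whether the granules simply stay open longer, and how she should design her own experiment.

Question 1: Is a longer opening enough to explain the contacts?

No. Fused granules reportedly can last beyond five minutes with cytochalasin E alone, yet contacts do not rise. Antibody alone raises them slightly, while both together bring them from about a tenth of fused granules to about half.

Question 2: Why might both agents be needed?

Each hinders VWF release. Together they probably trap enough to stall clathrin-mediated membrane retrieval. Coated buds become much more frequent on fused granules, and blocking endocytosis increases merging in live cells, but the stall has not been demonstrated. Retained cargo might just keep granules recognisable for longer, letting snapshots catch more contacts and buds.

Question 3: What should she do?

Under either explanation, contacts that require antibody cannot account for strings in cultures lacking it. Antibody also prevents string formation by itself. She should stimulate drug and vehicle cultures without it at equal pH, fix them, apply anti-VWF and 10 nm gold, and score serial sections blind. She should pursue merging, by live imaging, only if contacts rise there.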